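What happens to a real case that fails the standard test? Food-plant microbiologists identify Listeria innocua strains from DNA patterns cut by two enzymes. Some resident strains resist one enzyme, possibly through methylation, so demanding both patterns understates persistence.

Similarly, biochemists often expect an antibody to detect only protein sites that fully match its advertised motif. It also binds partial matches, so their list of detected sites is too short. Both rules demand something that only typical cases possess.

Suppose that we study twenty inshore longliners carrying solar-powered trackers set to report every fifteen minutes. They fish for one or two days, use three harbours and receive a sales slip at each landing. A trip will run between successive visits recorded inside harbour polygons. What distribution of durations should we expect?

The harbour position corresponds to the second pattern or the full motif. Silent visits would vanish, merging trips into a false tail of long voyages. About one trawler trip in eight can lack an in-port record at its start or end despite compulsory transmission, though not all of these involve a wholly silent visit; whether these trackers behave likewise must be checked by tabulating near-harbour gaps.

Unlike a resistant strain, a missed visit cannot simply be labelled and kept: it must be reconstructed. Split where an inbound boat reappears outbound after a gap long enough for the return journey plus a stop, with thresholds fitted to each harbour. Corroborate with sales slips, and calculate arrival and departure from distance to the dock and speed.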